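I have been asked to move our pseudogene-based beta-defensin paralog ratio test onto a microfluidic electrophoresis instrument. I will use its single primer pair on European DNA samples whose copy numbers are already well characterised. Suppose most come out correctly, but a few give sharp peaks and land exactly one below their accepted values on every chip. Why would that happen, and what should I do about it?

The instrument can only measure what the PCR makes. A primer-site variant can keep one copy from amplifying, leaving a tidy ratio one integer down. Changing the detector will not bring that copy back. Such dropout is established for one pseudogene-based beta-defensin assay in Europeans, affecting around one call in ten. The idea that pseudogene targets are especially prone because they accumulate variants has never been tested.

I need an independent count. I will take about 50 confident calls, including the discrepant samples and some high counts, and retype them by multiplex ligation-dependent probe amplification (MLPA). Both assays will get known-copy references, and I will repeat any disagreements. Persistently lower ratio-test calls would demonstrate undercounting, though they would not identify the cause in these particular samples.

Meanwhile I will write results as "2 detected, 3 not excluded". I will not shift the calibration to rescue a few samples, since that would spoil the correct ones. If the shortfall persists, I will use MLPA calls for the entire collection.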